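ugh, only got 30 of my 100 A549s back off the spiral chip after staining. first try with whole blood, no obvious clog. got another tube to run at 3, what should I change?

My bet is that you lost most of them in the staining spins and transfers. For the 3 o'clock run, count before staining so you can tell.

1. Prelabel the A549s for 20 to 30 minutes with CellTracker in a spare channel (calcein AM works only if you won't fix or permeabilise), then wash. Spike 500 to 1,000 if this is just a test, and count matching aliquots, since a diluted "100" can be well off.

2. Check the blood prep. Most spiral chips need red cell lysis or substantial dilution, so if you ran it neat, fix that first.

3. Flush the chip and tubing and coat collection tubes with 1% BSA for 15 to 30 minutes. Stabilise the specified flow rate on buffer, load freshly mixed sample and chase with buffer.

4. Keep the waste. Let the collected fraction settle in a flat well and count the labelled cells.

5. Stain with as few transfers as possible, spinning at 300 to 400 g for 5 minutes in a swinging bucket and leaving 50 µL each time. Then recount.

A good first count followed by a drop means handling, so stain on a coated slide next time. Cells in the waste mean you should adjust flow or dilution. If both outlets are low, suspect the spike, lysis spin or settling in the syringe.

If the prelabelled cells are there but a direct cytokeratin stain barely shows them, check permeabilisation, then try unlabelled primaries with a bright, subclass-specific secondary for more signal. Use a CD45 antibody of another subclass so the secondary doesn't label leukocytes.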